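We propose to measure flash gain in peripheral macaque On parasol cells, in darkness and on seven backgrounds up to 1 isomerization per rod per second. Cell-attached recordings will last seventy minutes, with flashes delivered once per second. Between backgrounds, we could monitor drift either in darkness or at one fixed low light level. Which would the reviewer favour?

Each of your checks follows a different sequence of treatments. Living preparations retain such histories, so identical checks need not agree. Cultured rat insulin-producing cells, for instance, stay alive through a week's wait but, for unknown reasons, stop answering a steroid's signal to divide.

Your relevant history is illumination. Parasol dark gain is nonlinear and slightly below maximum, and earlier light appears to relax the underlying suppression without appreciable bleaching. Inflated dark checks could disqualify stable cells or conceal declining ones.

Choose the low light level. Gather every dark response first, on tissue that has seen no background. Then measure a reference near 0.05 isomerizations per rod per second, repeat it with identical flashes after each background, and discard stretches showing sustained shifts.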